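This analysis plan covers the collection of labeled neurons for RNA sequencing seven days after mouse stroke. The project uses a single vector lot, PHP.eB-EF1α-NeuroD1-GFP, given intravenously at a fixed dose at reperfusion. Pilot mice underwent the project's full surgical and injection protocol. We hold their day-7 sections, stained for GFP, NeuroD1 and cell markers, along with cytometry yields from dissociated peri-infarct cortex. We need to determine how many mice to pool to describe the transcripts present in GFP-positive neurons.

**Basis for the estimate.** GFP counts can mispredict therapeutic expression when they come from a vector without the cargo or from animals without the injury. Both can alter the endothelium through which PHP.eB enters, and the mix of labeled cells can change greatly. Here the pilot mice received the project's NeuroD1-GFP lot after the same stroke procedure and were sampled on the collection day. Their counts apply directly, and we will size the pools from them without further mapping.

**Procedure.**

1. We will apply the routine exclusions for failed occlusion or failed injection, using identical criteria for the pilot and the main cohort.
2. For each pilot mouse, we will divide the number of peri-infarct cells positive for both GFP and NeuN by all GFP-positive cells in that region. We will summarize this fraction with the mouse as the unit of analysis.
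3. We will take the number of viable GFP-positive cells recovered per mouse from the cytometry records. Where those records also give a neuronal fraction, we will prefer it, since dissociation loses some cell types more readily than others.
4. We will calculate mice per pool as cells required / (GFP-positive cells recovered per mouse × neuronal fraction), rounding upward. The sequencing facility's minimum input will set the number of cells required.
5. We will repeat the calculation with the lower pilot yields to choose a working margin. We will then multiply by the number of independent pools and divide by the proportion of mice expected to complete the protocol.
6. We will sort GFP-positive neurons on day 7, record yield and purity, and treat each pool as one biological replicate.

**Reporting.** We will state the inputs to the calculation and describe the resulting profiles as those of GFP-positive peri-infarct neurons at day 7. Enrollment can begin once the calculation is complete.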